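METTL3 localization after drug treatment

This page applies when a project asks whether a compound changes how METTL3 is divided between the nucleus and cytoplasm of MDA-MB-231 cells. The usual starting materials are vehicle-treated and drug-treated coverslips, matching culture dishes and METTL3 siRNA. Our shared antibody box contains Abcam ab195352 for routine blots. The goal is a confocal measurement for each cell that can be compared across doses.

1. **Stain with Proteintech 15073-1-AP.** This choice matters most. Our blotting antibody, ab195352, passes knockdown tests but leaves cytoplasmic METTL3 largely unstained, inflating ratios and concealing relocation.
2. **Set the dilution using depleted cells.** Seek the best separation from controls in both compartments, because background can imitate cytoplasmic signal.
3. **Include cells given 5 mM aspirin plus 3 mM nicotinamide for 24 hours.** A negative drug result is meaningful only if you can see an induced shift.
4. **Blot total lysate and both fractions from every condition, including purity markers.** This checks the direction of change independently. On blots, ab195352 detects both pools.
5. **Compare tag and METTL3 staining in depleted cells expressing tagged protein, where possible.** Matching shifts confirm detection under your fixation.
6. **After the positive control passes, calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background).** Record each compartment too, to help distinguish movement from loss.
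7. **Revalidate whenever the lot or cell line changes.** The supporting evidence is limited to one laboratory.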